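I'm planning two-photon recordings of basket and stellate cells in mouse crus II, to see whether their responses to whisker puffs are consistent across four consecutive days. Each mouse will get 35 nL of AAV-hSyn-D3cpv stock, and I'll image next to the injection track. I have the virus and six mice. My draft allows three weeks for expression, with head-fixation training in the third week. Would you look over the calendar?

Move everything earlier. These interneurons are bright enough by days 3–4, but may remain usable only until about day 6, or day 12 with mannitol. Their axons then bleb and they die, so three weeks could leave little to record.

1. Complete handling and apparatus familiarization before surgery.
2. Give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before injecting on day 0. Adopt day 10 as a cautious deadline. Without mannitol, use day 5.
3. Calculate latest start = deadline − (sessions − 1) × spacing. Yours is 10 − 3 × 1 = day 7.
4. Allow three days of recovery, then train and map on days 3–4 if the mice are well. Record on days 5–8.
5. Take structural stacks at each session and on day 11. Flag recordings shortly preceding beading, swelling or cell loss. Normal resting calcium does not guarantee health.

These dates rest on little evidence. Pilot your batch and window procedure first, with stacks every two to three days from day 3. Set your actual deadline two to three days before the first damage.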